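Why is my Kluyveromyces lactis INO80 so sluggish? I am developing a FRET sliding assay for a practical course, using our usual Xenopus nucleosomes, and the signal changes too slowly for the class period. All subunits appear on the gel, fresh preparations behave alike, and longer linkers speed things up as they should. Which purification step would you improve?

Try changing the histones before repurifying. The related Saccharomyces enzyme is tens of times slower on frog nucleosomes than on its own, despite responding normally to linkers. Whether yours shares that preference needs testing. Build a trial batch from K. lactis histones on your current DNA. Record both substrates at the same temperature and ATP concentration, with enzyme saturating and in excess, and compare single-exponential rate constants. If the native set wins, switch H2A, H2B and H3 together. Keep frog H4 only if that hybrid performs like the fully native batch.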